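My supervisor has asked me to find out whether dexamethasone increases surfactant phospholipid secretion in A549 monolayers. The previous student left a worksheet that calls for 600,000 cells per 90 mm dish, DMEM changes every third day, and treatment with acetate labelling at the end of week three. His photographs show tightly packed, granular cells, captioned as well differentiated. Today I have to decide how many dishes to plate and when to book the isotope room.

That booking belongs in the first week. By week three I would be testing the steroid on cells with weak metabolism, little phosphatidylglycerol synthesis and substantial death. A difference in medium counts might then reflect survival or membrane leakage. The photographs cannot settle this, because declining cultures also become packed and lipid-laden.

I will reduce the inoculum to 200,000, since tripling it probably hastens the decline, and use low-glucose DMEM with 10% serum. Steroid and vehicle dishes will go into serum-free medium with carbon-14 acetate at 0.5 µCi/mL on day 5. Collection falls on day 7, near the expected maximum for secretion per unit protein.

For each dish, I will multiply the medium's lipid counts per millilitre by its volume and divide by cellular protein. Both arms also need isotope-free wells for annexin V and propidium iodide staining.

I cannot assume that our cells peak on precisely that day, so I will plate additional vehicle dishes to finish on days 4 and 10, each with the same 48-hour label.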